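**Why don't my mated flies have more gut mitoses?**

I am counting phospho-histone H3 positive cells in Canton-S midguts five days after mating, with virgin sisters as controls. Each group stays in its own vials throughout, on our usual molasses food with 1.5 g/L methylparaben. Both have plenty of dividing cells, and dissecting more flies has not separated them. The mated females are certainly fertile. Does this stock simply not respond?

**Best answer:** Tilt your virgin vials under a lamp and look for slime. Microbes can overgrow preserved food, probably more easily without larvae working it, and they drive stem cell division. Your controls may therefore have risen enough to conceal the response, which more dissections cannot fix. If you find film, rerun with methylparaben doubled to 3 g/L for both groups, equal solvent, and fresh vials every day or two. This dose is a rule of thumb, so verify that the flies survive and lay normally. Only consider a null once the food stays clean and virgin counts are low.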